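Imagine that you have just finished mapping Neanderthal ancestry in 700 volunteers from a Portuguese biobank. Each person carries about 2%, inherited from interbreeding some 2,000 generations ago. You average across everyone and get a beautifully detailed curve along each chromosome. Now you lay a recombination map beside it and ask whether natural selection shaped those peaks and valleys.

Such curves depend on the caller: expect little agreement over tens or hundreds of kilobases, and close agreement only over several megabases. Low recombination also leaves longer, more detectable tracts, which can make the ancestry–recombination correlation negative and mimic beneficial introgression. That explanation is likely, though unproven.

So try several callers and posterior thresholds. Grid the maps evenly, split them by scale with maximal overlap Haar wavelets, and correlate their coefficients with one another. Only then bring in recombination. Trust scales where the answers match, and stay suspicious of fine-scale negative values.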